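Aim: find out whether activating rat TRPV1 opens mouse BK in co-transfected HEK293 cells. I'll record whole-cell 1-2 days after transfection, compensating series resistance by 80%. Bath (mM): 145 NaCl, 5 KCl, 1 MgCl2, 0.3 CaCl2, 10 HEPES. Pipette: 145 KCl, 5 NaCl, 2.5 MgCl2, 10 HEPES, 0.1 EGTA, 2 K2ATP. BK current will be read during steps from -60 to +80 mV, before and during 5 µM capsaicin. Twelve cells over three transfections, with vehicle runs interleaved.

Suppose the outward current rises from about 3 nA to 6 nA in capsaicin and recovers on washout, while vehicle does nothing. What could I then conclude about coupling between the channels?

Subtracting the current before capsaicin from the current during it isolates BK only if everything else stays constant. Leak and endogenous currents should roughly cancel, and vehicle covers solvent and time. But TRPV1 is largely shut in one record and open in the other, so its own current does not cancel.

How large could that be? In these solutions TRPV1 reverses near 0 mV, where it would contribute little, but I am reading at +80 mV, where it conducts strongly outward. An extra 3 nA needs only about 38 nS, or roughly 400 to 500 open channels. That is quite ordinary for overexpressed TRPV1 in near-saturating capsaicin, and the low bath calcium limits desensitisation. TRPV1 alone could give the whole increase, including recovery on washout. Calcium entering at -60 mV could also activate BK with so little EGTA, but the total current cannot separate the two.

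Series resistance error does not cancel either. Assuming roughly 5 MΩ, compensation leaves 1 MΩ, so the error grows from 3 to 6 mV. That slightly understates the increase and cannot explain it.

I could therefore conclude only that capsaicin reversibly increases outward current, probably in substantial part through TRPV1 itself. To test coupling, I would repeat the response in about 1 µM paxilline or 100 nM iberiotoxin and ask whether the blocker-sensitive current grows in capsaicin, balancing application order for desensitisation and including TRPV1-only and BK-only cells. I would also read at the measured TRPV1 reversal potential, near 0 mV, where potassium still has about 85 mV of driving force. A blocker-sensitive increase there that disappears without bath calcium would show coupling through calcium entry, though not physical proximity.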